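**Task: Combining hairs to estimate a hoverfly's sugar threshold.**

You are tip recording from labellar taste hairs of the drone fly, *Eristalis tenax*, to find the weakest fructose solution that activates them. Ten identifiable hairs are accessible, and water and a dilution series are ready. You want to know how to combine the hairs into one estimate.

**Action:** Map water responses first, then use the same quiet positions in every fly, chosen before viewing fructose data. On the *Bombus terrestris* galea, this means A-type hairs 1–3, because hairs 4–6 give more water spikes, inseparable from sugar spikes. Solutes suppress that firing, so blank subtraction or an additive position term overcorrects and can raise the threshold. Ignoring the blank can lower it.

The bumblebee evidence is limited and may not transfer. Check whether your fly's water spikes sort cleanly, and run a nonstimulating sugar series to see whether they fade.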